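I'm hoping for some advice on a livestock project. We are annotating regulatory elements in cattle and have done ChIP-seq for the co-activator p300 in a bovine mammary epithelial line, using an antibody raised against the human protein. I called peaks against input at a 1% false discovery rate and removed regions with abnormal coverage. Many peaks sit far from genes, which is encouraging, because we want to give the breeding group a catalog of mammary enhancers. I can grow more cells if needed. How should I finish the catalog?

Build the catalog only from peaks that lie in open chromatin. p300 works at accessible DNA, and your false discovery rate describes enrichment over input without telling you how many sites will validate. Even at 1%, a quarter or more of peaks can fall in closed chromatin. These are mostly distal and tend to fail qPCR, so they would enter your catalog as false enhancers.

1. Get DNase-sensitive regions for your line or a close relative, such as primary bovine mammary epithelial cells. ATAC-seq is a plausible substitute. Match any hormone treatment that remodels chromatin.

2. Reduce each peak to its most enriched window of about 250 bp, and keep it only if that window directly overlaps an accessible region. Save the others separately. Treat any factor you later compare identically, provided it also needs open DNA.

3. Draw 1,000 size-matched random region sets from input read positions. Your peaks should overlap the map far more often than these do.

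4. Tally losses separately for peaks centered within about 500 bp of a transcription start site and for distal peaks. Losing most of the list may point to a weak antibody or an unsuitable map.

5. Randomly pick 10 to 15 regions each from kept peaks, rejected peaks, and open regions with no peak. Run qPCR on two independent ChIPs. Divide each target's input-normalized level by the mean for two negative control regions, and call twofold or more bound. Only kept peaks should commonly pass.

6. Confirm that rejected peaks have much less H3K27ac, fewer partner factor motifs, and less overlap with any partner peaks. If they resemble kept peaks or often validate, reconsider the map or the filter.

7. Run motif searches on promoter and distal sites separately, since the variants used can differ.

You will sacrifice some real sites, and direct testing of rejected peaks has been limited, so do not skip step 5. It cannot, however, expose cross-reactivity, because it uses the same antibody.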